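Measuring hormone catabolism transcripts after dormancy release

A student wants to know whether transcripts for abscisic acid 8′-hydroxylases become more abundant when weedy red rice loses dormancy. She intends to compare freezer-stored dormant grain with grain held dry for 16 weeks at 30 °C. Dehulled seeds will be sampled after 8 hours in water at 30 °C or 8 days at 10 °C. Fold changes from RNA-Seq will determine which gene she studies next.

Each fold change comes from seeds that have been stored, soaked, ground and extracted, so the reads reflect both transcript abundance and the condition in which the RNA arrives. That condition can differ between groups. In at least one strongly dormant red rice, the afterripened seeds germinate completely but have an RNA Integrity Number (RIN) near 6–7, compared with 8–9 for dormant seeds. The difference appears under both soaking regimes, and the stage at which the RNA breaks has not been established.

Rejecting everything below 7 or 8 could leave the student with no fold change to calculate. She should instead agree in advance with the sequencing facility that values around 6 can be submitted.

Her first bench task is a small parallel extraction of both lots under her intended soaking conditions, with powder held in reserve. If the scores match, the ordinary cutoff applies. If they separate, she should process the reserve from both lots by a second procedure suitable for starchy tissue, because even a reproducible difference might arise during extraction. Should the afterripened score recover, she adopts that procedure for everything and keeps the ordinary cutoff.

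Should it remain low while the dormant score remains high, she sequences both groups alike, for example with the TruSeq RNA kit and 1 µg of total RNA each. RNA at RIN 6–7 can give usable libraries. She checks hers by comparing how many transcripts are detected, which are most abundant and how the samples cluster. Her report must say that RIN and dormancy status are confounded.

Since her conclusion rests on a few genes, she also plots coverage along each hydroxylase transcript. A loss of reads toward one end in afterripened samples alone would warn that breakage may be affecting the estimate. She takes forward the gene with the clearest change supported along its length.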